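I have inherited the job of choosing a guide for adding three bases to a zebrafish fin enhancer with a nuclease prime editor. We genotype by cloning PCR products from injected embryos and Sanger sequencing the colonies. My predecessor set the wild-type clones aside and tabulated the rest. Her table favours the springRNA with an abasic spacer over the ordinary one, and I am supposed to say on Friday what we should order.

In embryos, an abasic spacer makes scaffold-containing alleles rarer without making exact ones detectably commoner. Her table could therefore improve with no extra correct clones. I need to restore the wild-type counts and divide exact clones by all clones sequenced.

For a real increase, I will order a pegRNA with roughly 13 nt of homology, which should give severalfold more exact insertions than end joining alone. That expectation rests on few loci, so I will check about ten embryos per guide, picking enough colonies to see rare alleles.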